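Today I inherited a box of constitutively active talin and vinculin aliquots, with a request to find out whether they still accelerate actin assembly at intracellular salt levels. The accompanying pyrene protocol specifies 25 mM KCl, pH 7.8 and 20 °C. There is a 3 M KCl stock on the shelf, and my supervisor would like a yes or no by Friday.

A hurried "no" could be wrong if all I do is add KCl. Salt screens binding and can wipe out this pair's nucleation in cool, alkaline buffer, whereas warmth and neutral pH favor assembly. I will therefore use 100 mM KCl, 37 °C and pH 7.0 together, setting the pH warm, and divide the maximum slope by that of matching actin alone. The inherited low-salt recipe will show whether the aliquots are still active. Anything above 100 mM remains an open question until I test it.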